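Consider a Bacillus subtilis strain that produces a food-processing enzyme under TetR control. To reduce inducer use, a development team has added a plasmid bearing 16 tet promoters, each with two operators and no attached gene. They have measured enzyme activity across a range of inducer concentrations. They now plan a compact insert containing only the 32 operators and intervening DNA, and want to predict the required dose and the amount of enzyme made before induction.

An operator's ability to sequester a repressor depends on its surroundings. In E. coli, bare operators separated by spacers withdraw more TetR than the same number within intact promoters. The compact insert should therefore be expected to act as a stronger decoy, lowering the required dose, increasing premature production and reducing fold induction. A prediction based on count alone misses all three changes.

Promoters can initiate transcription without an attached gene, and this may hinder repressor binding. The mechanism is unsettled, spacing may contribute, and the bacterial evidence is narrow. In Bacillus, both designs should be tested as follows.

1. Construct each architecture at several matched counts, such as 8, 16 and 32 operators, on one backbone. Give bare arrays varied 10–30 bp spacers and a downstream terminator, and exclude sigma factor binding elements.
2. Express each construct as sites per cell, equal to repeats × operators per repeat × plasmid copy number. Include the empty backbone, which can itself change yield and growth.
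3. Measure activity without inducer and across a titration extending well below the former range. Otherwise, a stronger decoy's transition may be missed.
4. Fit f(I) = αk + kIⁿ/(Kⁿ + Iⁿ), in which I denotes inducer concentration, αk basal output, k amplitude, K the half-maximal concentration and n steepness. A nearly flat curve gives no meaningful K.
5. Graph K, basal output and fold induction against site count for each architecture. The ratio of counts producing equal effects estimates relative potency, for which no universal value is established.
6. Select the shortest array with acceptable dose and basal output. Preserving the original behavior will probably take fewer than 32 bare operators.
7. Confirm array length by restriction digest after passaging, and use a fluorescent reporter to check for increased variation between cells.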